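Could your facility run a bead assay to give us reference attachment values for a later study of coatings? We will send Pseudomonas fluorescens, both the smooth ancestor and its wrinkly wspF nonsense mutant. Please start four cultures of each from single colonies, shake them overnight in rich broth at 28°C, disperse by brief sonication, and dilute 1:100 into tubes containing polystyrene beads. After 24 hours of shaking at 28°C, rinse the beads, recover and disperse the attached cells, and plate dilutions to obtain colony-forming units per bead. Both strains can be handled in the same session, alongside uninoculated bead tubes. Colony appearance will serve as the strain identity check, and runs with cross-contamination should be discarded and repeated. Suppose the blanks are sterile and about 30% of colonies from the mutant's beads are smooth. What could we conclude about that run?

Sterile blanks argue against contaminated broth, beads or rinse solution. They say little about ancestor cells entering a mutant tube during inoculation or on a shared sonicator probe, so cross-contamination remains possible. Young or crowded colonies can also look smooth, although that is a poor explanation if they are well separated and their neighbours of the same age are wrinkled.

Does a smooth colony have to be the ancestor? Wrinkling reflects excess cellulose production, which follows when loss of WspF leaves the Wsp pathway making too much cyclic di-GMP. A second mutation disabling that pathway or cellulose synthesis restores a smooth colony while leaving the wspF stop codon intact. Exact reversion would be rare, but these suppressors can arise in many genes. They also escape the cost of making matrix and remain in the broth that gets transferred, while wrinkly cells stick to the tube.

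Reaching 30% this quickly would still require an early variant or strong enrichment, especially since attachment should favour wrinkly cells. However, 30% of colonies need not mean 30% of cells, because a surviving wrinkly clump counts only once. The spread among the four cultures would offer a clue, but either a shared handling error or repeated selection could affect them all.

The distinction determines whether repeating the run is legitimate. Discarding a contaminated run removes a mistake. Discarding runs in which suppressors arose selects against something the mutant really does under this protocol, giving reference values that the coating study may not reproduce.

The run would therefore show a mixed population of uncertain origin, and its counts could not stand as values for a pure wrinkly strain. It should be held while wspF is sequenced from several smooth colonies per affected culture. The ancestral sequence would strongly support contamination and justify a repeat. A retained stop codon would identify descendants of the mutant, in which case the run should be reported with both colony types counted separately.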